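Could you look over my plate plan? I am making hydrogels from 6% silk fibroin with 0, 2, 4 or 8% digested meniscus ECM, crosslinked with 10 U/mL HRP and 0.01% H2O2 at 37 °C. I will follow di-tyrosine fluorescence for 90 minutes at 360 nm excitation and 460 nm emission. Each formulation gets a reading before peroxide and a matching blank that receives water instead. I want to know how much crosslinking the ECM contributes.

The most important change is to add wells of ECM alone that receive both HRP and peroxide. ECM has its own fluorescence, which can fall for about ten minutes once the reaction starts, and falls further with more peroxide. Your initial reading comes before that loss and your water blanks never undergo it. Either subtraction would understate the ECM's contribution, and the bright silk signal could hide the error.

1. Prepare 6% silk, your three blends, and ECM alone at 2, 4 and 8%, all with identical reagent doses. Add ECM without HRP to measure drift.
2. Read just before peroxide, immediately afterward, and at least every five minutes. Take the pre-peroxide value as F(0) if dilution is negligible, and otherwise the first value after addition.
3. Calculate F(t) − F(0) for each silk and blend well, giving S(t) and B(t).
4. Average the ECM-only traces at each concentration and find the time of the minimum, tmin. Repeat this for each new batch.
5. Zero each ECM-only well there, so that E(t) = F(t) − F(tmin) from tmin onward. Report the drop, D = F(0) − F(tmin), separately. Crosslinking during the dip cannot be resolved.
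6. Plot each B(t) beside its matching S(t) + E(t).
7. As a rough check, add D to each blend's plateau. Treat any conclusion that changes as unresolved.

The components may not be additive. A blend above the sum could mean that silk lessens the dip or forms extra crosslinks with ECM, and fluorescence cannot tell you which. Confirm gelation separately, since ECM can brighten without setting.

The evidence for the dip is limited, and its size inside blends is unknown. Check its cause in your material by varying peroxide in ECM-only wells with and without HRP. If no dip appears, ordinary baseline subtraction will do.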